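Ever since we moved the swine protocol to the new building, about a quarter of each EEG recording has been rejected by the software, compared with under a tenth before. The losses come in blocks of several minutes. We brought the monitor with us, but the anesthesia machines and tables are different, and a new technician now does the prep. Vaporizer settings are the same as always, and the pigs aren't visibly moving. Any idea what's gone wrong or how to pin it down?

My best bet is electrode contact, given the new technician and losses lasting minutes. Next is electrical interference from equipment that cycles, such as a heated table or warming blanket, which poor contact also makes worse. Third is a change in depth, because the same dial setting on another machine can deliver a different concentration.

Start by opening the raw EEG from a few rejected blocks. Drift, pops or dropouts suggest contact, a 50 or 60 Hz peak suggests mains interference, and irregular fast activity suggests muscle tone, which needs no visible movement. Nearly flat stretches with little muscle activity and good impedance may be suppression that the software is rejecting. SedLine sometimes does this in dogs, though your setup may differ.

For contact, watch one prep against the old method. Surface electrodes need clipped, degreased, lightly abraded skin, and needles need securing. Aim for similar impedances below about 5 kilohms, and recheck during a bad block.

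For interference, unplug nonessential devices one at a time during a block, starting with the table and warmer. Move the culprit or change its outlet, and bundle the EEG leads away from power cords.

For depth, compare end-tidal agent with your old records, match those values, and have the vaporizer checked if they differ. If the blocks are flat, also check blood pressure and see whether rejection falls as continuous EEG returns with the electrodes untouched.

If it's still unclear, have an experienced person prep one pig and try another patient cable. Keep the rejected data, since a notch filter may rescue blocks with mains noise.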